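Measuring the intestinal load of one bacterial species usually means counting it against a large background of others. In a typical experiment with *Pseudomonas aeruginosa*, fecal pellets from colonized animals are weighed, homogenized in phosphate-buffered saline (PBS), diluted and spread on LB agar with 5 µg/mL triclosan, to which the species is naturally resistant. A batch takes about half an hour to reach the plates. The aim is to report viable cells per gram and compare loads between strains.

The diluent and the agar must be chosen together. About 30 minutes in PBS can leave *P. aeruginosa* alive but much less able to form colonies on LB-triclosan agar, although neither PBS nor triclosan alone measurably lowers counts. Cultures may lose a quarter to three quarters of their colonies, and fecal counts can be tenfold too low or worse. The loss varies with strain and apparently with plating density, so it can imitate a colonization difference, and no fixed factor corrects it.

1. Break up the pairing. If samples go into PBS, plate on Vogel–Bonner minimal (VBM) agar without triclosan, which selects by metabolism. If triclosan plates are required, use LB broth for every wash, homogenization and dilution, working quickly and keeping samples cool to limit growth. The LB option is supported for pure cultures and needs validating for feces.
2. Test your choice. Process each strain in both LB and PBS at your real timing and temperature, then plate on plain LB and the selective agar. Across three independent cultures, selective counts divided by plain counts should be near one for the combination you adopt. A control that skips PBS cannot reveal the problem.
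3. Plate uninoculated feces to confirm that background organisms are suppressed.
4. Homogenize each weighed pellet in 1 mL of the chosen liquid. Dilute serially, 20 µL into 180 µL, and plate several dilutions.
5. Confirm that counts fall about tenfold per step. If a confluent plate is followed by a nearly empty one, repeat on VBM.
6. Calculate CFU/g = colonies × dilution factor × homogenate mL ÷ (plated mL × sample grams).

The evidence comes from one laboratory and is especially thin for feces. Because the mechanism is unknown, put saline or any other substitute buffer through step 2 before relying on it.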